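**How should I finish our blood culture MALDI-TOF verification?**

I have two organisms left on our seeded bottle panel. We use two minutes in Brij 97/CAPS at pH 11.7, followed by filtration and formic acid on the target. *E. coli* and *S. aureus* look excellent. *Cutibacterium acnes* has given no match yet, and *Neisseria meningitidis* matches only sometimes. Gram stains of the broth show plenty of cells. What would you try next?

The usual move is to extract harder, especially with a thick-walled rod, but that works only if the cells reach the spot. Both your organisms are reportedly lysed by this buffer and lost at the filter. Wall type does not tell you reliably which species will withstand it, so each needs its own test. The evidence is thin and other labs have had varying results, so I would check as follows.

1. Run colonies of both organisms. If those fail too, investigate the database first. Handle meningococci in a biosafety cabinet and follow your approved inactivation procedure.
2. Repeat your seeded bottles with blood present and an *E. coli* control. Use 1 mL of broth and 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. After twenty pipette strokes and two minutes at room temperature, filter and wash three times. Give duplicate spots 0.5 µL of formic acid each, let them dry, and overlay 1 µL of matrix.
3. Now do the deciding test. Split a blood-free suspension in half, treat one half with buffer and the other with saline, then filter both and compare spectra.
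4. Work out relative recovery as cells retained after buffer ÷ cells retained after saline. Use microscopy, because plate counts miss dead, intact cells that still give spectra.
5. If only the buffer half fails, drop this chemistry for that species, and do not soak it longer. Gentler lysis or differential centrifugation without detergent may work, once validated.
6. If recovery is good but odd spots fail, check your transfer from the membrane. Also look for haemoglobin near 15, 7.5 and 3.7 kDa, which signals inadequate washing.

Meanwhile, identify both from subcultures of untreated broth, grown anaerobically for *C. acnes*. Report your verification per species, and keep plating everything, because direct testing usually names just one member of a mixture.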